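An enzymologist might assume that if replacing an enzyme's stem with a flexible linker lowers activity, the stem's sequence matters. Yet a linker of another length can work perfectly. The first possibly spoiled folding as well as removing the sequence.

An influenza polymerase mutant made to lose RNA-cap binding also loses a host partner, which probably contributes to its faster movement. Both experiments risk charging a whole defect to the only feature deliberately changed.

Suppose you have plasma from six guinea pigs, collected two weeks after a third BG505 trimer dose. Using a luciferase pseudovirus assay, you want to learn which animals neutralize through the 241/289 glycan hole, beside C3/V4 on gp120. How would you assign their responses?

Mapping by loss of function assumes selective damage, which closely packed structures seldom guarantee.

| Change | Intended loss | Extra loss |
|---|---|---|
| Linker | Stem sequence | Possibly folding |
| Polymerase mutation | Cap binding | Host contact |
| 289 knock-in (P291S) | Hole recognition | C3/V4 recognition |

The obvious mutant would therefore exaggerate hole responses wherever C3/V4 antibodies contribute.

Never assign the hole from P291S alone. Compare parent with individual 241, 289 and 465 knock-ins and mutants at 339, 392 and 357–360, looking for titres that more than halve.

- Loss at 241, sparing C3/V4 mutants, suggests the hole, though fusion-peptide antibodies remain possible.
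- Loss at 357–360 and 339/392, sparing 241, supports C3/V4.
- Loss at 357–360 and 465, sparing 241 and 289, favours C3/465, though 465's discriminating power is unproven.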